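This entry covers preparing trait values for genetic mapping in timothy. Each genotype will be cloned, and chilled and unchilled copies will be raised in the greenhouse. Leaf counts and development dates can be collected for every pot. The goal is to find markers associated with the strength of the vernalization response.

These are greenhouse timothy clones, whose final leaf number usually changes little even when cold strongly promotes heading. Mapping leaf differences would miss much of the response.

1. Grow chilled and unchilled copies together at 16 h, and report that photoperiod. Flowering fails at 12 h, while 20 h can mask a need for cold.
2. Record heading dates, listing non-heading plants separately because they have no date to average.
3. Repeat the trial, since heading varies between runs.
4. Map the changes that chilling makes in days to heading and in the proportion heading.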